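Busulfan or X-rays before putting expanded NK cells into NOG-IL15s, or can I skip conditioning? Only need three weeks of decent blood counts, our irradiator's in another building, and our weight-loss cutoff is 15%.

I'd skip conditioning. Mature NK cells depend mainly on IL-15, which these mice supply, and don't need marrow space the way stem cells do. Conditioning can raise counts, but three weeks is realistic without it, and its weight loss would eat into your 15% margin.

For the first run, I'd do this:

1. Give 5 × 10^6 viable cells intravenously in 200 µl, freshly strained and injected slowly. No extra IL-2 or IL-15 is needed.
2. Pilot three or four mice per donor, adding a 2 × 10^6 group if you can, since both persistence and tolerability vary by donor.
3. Use fresh cells if possible, or let thawed ones recover for a day or two in cytokine. Deplete CD3 cells if T cells exceed roughly 1%, as they can expand too.
4. If you expand on feeders with cytokines, wash the cells and rest them without any cytokines for the final two days, as freshly activated cells can cause weight loss within 48 hours. The benefit varies and is less certain without irradiation, so check viability, weights and blood counts against unrested cells in your pilot.
5. Bleed on days 7, 14 and 21, staining for human CD45, CD56 and CD3 plus mouse CD45. Use counting beads, because percentages can mislead.
6. Weigh daily for the first week, then three times weekly. Start wet food and closer checks at 10% loss, or sooner if they look unwell.

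If counts are low and weights steady, try 1 × 10^7 cells or a second dose on day 7, provided a top-up won't spoil a persistence readout. Check spleen and liver before calling it a failure, since blood can underestimate engraftment. Heavily expanded cells often persist less well, so an earlier harvest may also help.

If you still need conditioning, busulfan suits your setup better because the mice stay in their barrier. Give a single intraperitoneal dose of about 20 mg/kg, freshly diluted, 24 to 48 hours before the cells, and handle it as a cytotoxic. I'd choose X-rays only to match existing irradiated cohorts. Start at 0.9 Gy four days before the cells and confirm it on your irradiator, as even 1.5 Gy can cause marked weight loss in this strain. With either, return to the lower cell dose and include a conditioning-only group, because activated NK cells on top of conditioning can push mice past 15% within days.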